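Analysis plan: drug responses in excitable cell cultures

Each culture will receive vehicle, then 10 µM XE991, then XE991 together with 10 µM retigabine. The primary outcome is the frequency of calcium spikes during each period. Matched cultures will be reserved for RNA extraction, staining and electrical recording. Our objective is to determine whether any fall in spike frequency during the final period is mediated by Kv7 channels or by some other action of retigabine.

We will assign no mechanism until the depth of block is known. Treating the XE991 period as free of Kv7 current could misclassify the result, because this dose spares about half the current of Kv7.5-containing channels. Retigabine can amplify that current beyond its starting size, although it recovers little from blocked Kv7.4.

1. Quantitative PCR will establish the dominant subunits. Staining will provide support, without brightness comparisons between antibodies.
2. We will measure Kv7 current at a fixed voltage in vehicle (Iv), blocker (Ix) and the combination (Ir), including a Kv7.4 reference.
3. We will report the unblocked fraction, Ix/Iv, and recovery, (Ir − Ix)/(Iv − Ix). Recovery of one denotes complete restoration.
4. We will favor Kv7 mediation if recovery is substantial, cells repolarize as spikes end, and stronger block diminishes the effect. Additional actions will remain possible.
5. We will investigate other targets if suppression survives confirmed, near-complete block.

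Because published results are mixed, the analyst must verify rescue in these cultures before invoking it.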